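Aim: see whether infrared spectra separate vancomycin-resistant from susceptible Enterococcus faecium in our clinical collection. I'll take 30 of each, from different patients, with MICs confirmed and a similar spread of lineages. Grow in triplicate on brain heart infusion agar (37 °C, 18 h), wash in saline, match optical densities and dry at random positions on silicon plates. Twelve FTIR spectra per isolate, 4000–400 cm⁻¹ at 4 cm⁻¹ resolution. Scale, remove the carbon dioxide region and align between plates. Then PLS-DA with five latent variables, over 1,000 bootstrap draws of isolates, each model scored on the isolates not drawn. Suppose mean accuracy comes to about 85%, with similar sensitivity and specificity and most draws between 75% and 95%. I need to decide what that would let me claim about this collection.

With thousands of variables, I know PLS-DA could fit arbitrary labels in training. But these scores come from undrawn isolates, so provided all twelve spectra stay together and the five latent variables were fixed beforehand, chance fitting should give about 50%. With 60 isolates, chance variation is roughly seven percentage points, far short of the 35 needed. Permuting labels by isolate would document that.

What else differs between my groups? Both grow without vancomycin, densities are matched and positions are random, so handling errors should largely cancel. Alignment that ignores resistance labels is unlikely to manufacture separation. Lineage could, but the similar spread makes it a poor explanation for 85%. Finer sublineage differences or traits carried alongside the van genes may contribute, particularly since resistance is usually inducible, which limits what I can say about mechanism.

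I'd claim that FTIR distinguishes resistant from susceptible E. faecium in this collection with about 85% accuracy on held-out isolates, and similar sensitivity and specificity. I'd describe 75–95% as the spread across resamples. That supports a real spectral association with resistance, while detection of the resistance mechanism itself, or diagnostic use elsewhere, would need separate evidence.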